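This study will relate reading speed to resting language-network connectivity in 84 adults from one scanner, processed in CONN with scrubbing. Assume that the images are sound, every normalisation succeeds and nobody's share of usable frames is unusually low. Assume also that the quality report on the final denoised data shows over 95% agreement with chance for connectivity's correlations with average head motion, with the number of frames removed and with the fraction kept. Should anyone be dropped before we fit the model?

We will keep all 84 participants and fit the planned model to the denoised data as they stand.

Further work would be needed if mean motion were the only measure in the report. That mean covers retained frames alone, and scrubbed data can pass against it while connectivity still varies with how much each person lost. Here the report also covers the number of frames removed and the fraction kept. Both meet the accepted working target, and both refer to the version of the data we will analyse. Dependence on frame loss has therefore already been checked.

There are no other grounds for exclusion, as nobody has corrupted images, failed normalisation or extreme data loss. With one scanner, the sample in the report is also the entire analysis sample, so no separate pooled check arises. Trimming the people with the fewest frames would cost power without addressing any identified problem.

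The analysis will run as follows.

1. We will archive the quality report with the participant list, scrubbing thresholds and denoising settings, so that the checked data can be identified later.

2. We will extract the mean denoised time series from each prespecified language region for every participant.

3. We will correlate each pair of regions, apply the Fisher transformation, z = arctanh(r), and average the values to obtain one network score per person.

4. We will regress that score on reading speed, with age and sex as prespecified covariates, and inspect the residuals in the ordinary way.

5. We will report the slope, its 95% confidence interval and a two-sided test. Any secondary tests of individual connections will be corrected for the false discovery rate.

6. We will give all three quality results in the methods, together with the range of retained proportions.

The sample and preprocessing are now fixed, and the reading-speed analysis will go ahead with no further exclusions.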